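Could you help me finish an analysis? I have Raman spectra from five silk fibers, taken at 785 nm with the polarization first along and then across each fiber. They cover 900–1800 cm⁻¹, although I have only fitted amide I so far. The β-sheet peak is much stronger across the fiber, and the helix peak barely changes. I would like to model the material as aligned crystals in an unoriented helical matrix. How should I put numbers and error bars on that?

Hold off on the unoriented matrix until you have fitted the helical bands near 1266, 1241 and 1416 cm⁻¹. Your unchanging peak could contain aligned α- and 3₁-helices, whose opposite amide I responses cancel. Amide III cancels at a different mixture, so it can expose that alignment. Your existing spectra are enough for this plan.

1. Fit each pair jointly over 1150–1750 cm⁻¹ without normalizing them separately. Use Gaussian–Lorentzian peaks, sharing positions, widths and shapes.
2. Give amide I components at 1640 (coil), 1658 (helix), 1671 (β-sheet), and 1684 and 1698 cm⁻¹ (turns).
3. Give amide III about six components, including 1266 and 1241 cm⁻¹. Add 1416 cm⁻¹ and its neighbors.
4. Compute P = (I∥ − I⊥)/(I∥ + I⊥) from the heights. Get error bars from your replicates and about 15 refits, shifting starting positions and widths by ±5 cm⁻¹ and heights by 10%.
5. Make sure coil comes out near zero and the β-sheet bands agree in magnitude, with a negative sign in amide I.
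6. Vary the widths of the peaks beside 1266 cm⁻¹ to see whether its P holds. Your aligned sheets can make 1241 cm⁻¹ positive, so never argue from that band alone.

Keep your model only if all the helical bands are near zero with small errors. If 1658 stays near zero while 1266 and 1416 cm⁻¹ are clearly polarized, you have oriented helices, probably of both kinds. Should the refit give opposite signs in amides I and III, positive amide I points to mainly α and negative to mainly 3₁, assuming axial alignment. Anything else is inconclusive.

The cancellation explanation has little direct evidence behind it, so check orientation with polarized infrared near 1265 cm⁻¹ and helix types with solid-state ¹³C NMR. Trust signs over magnitudes, since your spectra cannot separate helix proportions from degree of alignment. Using two polarizations also assumes symmetry about the fiber axis and can miss some tilted arrangements.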